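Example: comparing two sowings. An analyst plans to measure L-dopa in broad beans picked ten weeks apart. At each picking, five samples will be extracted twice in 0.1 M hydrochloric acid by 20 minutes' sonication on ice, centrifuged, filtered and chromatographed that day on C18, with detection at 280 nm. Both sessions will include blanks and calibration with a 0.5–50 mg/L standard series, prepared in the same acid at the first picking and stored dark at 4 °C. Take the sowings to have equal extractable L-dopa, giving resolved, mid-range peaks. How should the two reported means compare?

The beans are extracted and run fresh each time, but the standards are ten weeks old at the second session, so I need to consider whether they keep. L-dopa is an oxidisable catechol. If the standards lost a fifth of it, the calibration slope would fall by a fifth and the second sowing would read 25% high. The blanks would not reveal that.

Would oxygen run out first? The standards span about 2.5–250 µM, while air-saturated water holds roughly 250–400 µM oxygen, with more in the headspace. There is enough to do damage, so any protection has to come from a slow rate.

A 5% loss in 70 days would require a half-life of about 950 days. In warm, neutral solution, L-dopa lasts for something like hours to days. However, autoxidation proceeds mainly through the deprotonated catechol, whose pKa is near 9, and going from pH 7 to pH 1 reduces that form about a millionfold. Refrigeration slows the reaction several times further, and darkness removes photochemistry. Trace metals keep me from taking the full millionfold literally, but catechols bind them poorly at pH 1. Even a ten-thousandfold overall slowing turns a half-life of ten hours into about eleven years, or roughly 1% lost in ten weeks. There is also no bond that cold dilute acid would readily hydrolyse, so well-capped standards should hold.

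The extracts do contain polyphenol oxidase, which could act much faster, but the acid inactivates it, and any brief loss during preparation should be similar at both pickings. Calibrating at each session takes care of changes in detector response.

I expect the two reported means to agree within ordinary sampling and analytical scatter, with a ratio close to one. Storing the standards this way should not create an appreciable difference between the sowings.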